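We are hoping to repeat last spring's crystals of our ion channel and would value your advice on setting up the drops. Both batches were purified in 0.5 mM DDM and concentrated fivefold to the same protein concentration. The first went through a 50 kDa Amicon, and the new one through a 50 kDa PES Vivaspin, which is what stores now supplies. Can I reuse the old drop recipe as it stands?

Match the detergent first. Equal cutoffs do not mean equal retention, even with micelles heavier than the cutoff. Dilute DDM accumulates in the cellulose Amicon but passes through your Vivaspin.

Estimate free DDM as initial × [1 + cf × (fold concentration − 1)], taking the retention factor cf as about 0.6 and zero, respectively. That suggests 1.7 mM last spring and 0.5 mM now, so screen additions around 1.2 mM.

These factors are rough and change with starting concentration, and concentrated protein may increase retention. Assay both batches if any old material remains.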